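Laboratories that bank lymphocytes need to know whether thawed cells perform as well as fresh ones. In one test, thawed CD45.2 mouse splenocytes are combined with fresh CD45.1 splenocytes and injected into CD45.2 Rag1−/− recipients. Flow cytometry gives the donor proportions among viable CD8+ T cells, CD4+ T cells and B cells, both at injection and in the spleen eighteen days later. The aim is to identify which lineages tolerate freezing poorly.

Every run requires a parallel group in which both donors' cells are fresh. In these recipients, untreated CD45.1 CD8+ cells can gain a two- to tenfold lead over their CD45.2 counterparts, although CD4+ and B cells hold their proportions. Comparison with input alone can thus suggest selective freezing injury where none exists.

Use the same CD45.1 suspension in both groups, and match the CD45.2 donors, hosts, sex, viable dose and harvest day. Score each lineage in each animal as follows:

L = log2[(final CD45.2/CD45.1)/(initial CD45.2/CD45.1)]

Provided that strain and freezing effects multiply, the effect of freezing is mean L in the thawed group minus mean L in the all-fresh group. Give its confidence interval, treating runs as blocks, and confirm it by freezing the CD45.1 cells instead.

The strain bias is variable, unexplained and documented under few conditions, so no standard correction can replace the control. Where the all-fresh group is missing, a CD8+ deficit must be reported as confounded with donor background, however even the other lineages appear.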